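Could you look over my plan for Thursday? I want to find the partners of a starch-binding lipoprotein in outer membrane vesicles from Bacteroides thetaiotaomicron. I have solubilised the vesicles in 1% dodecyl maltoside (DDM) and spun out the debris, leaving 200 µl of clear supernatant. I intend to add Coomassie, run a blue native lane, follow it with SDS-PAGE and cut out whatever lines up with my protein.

Wash the extract before adding Coomassie. Even clear vesicle extracts can smear enough to hide partners, possibly because dissolved lipid survives the spin.

Reserve 20 µl. Dilute the remaining 180 µl to 1.8 ml with cold native sample buffer containing 0.5% DDM, then concentrate back to 180 µl on a 100 kDa regenerated cellulose ultrafilter. This cutoff holds complexes without greatly concentrating detergent. Remeasure protein, add dye and load.

Support for this is qualitative and comes from one species, so run equal protein from the reserved sample and look for tighter spots after washing.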